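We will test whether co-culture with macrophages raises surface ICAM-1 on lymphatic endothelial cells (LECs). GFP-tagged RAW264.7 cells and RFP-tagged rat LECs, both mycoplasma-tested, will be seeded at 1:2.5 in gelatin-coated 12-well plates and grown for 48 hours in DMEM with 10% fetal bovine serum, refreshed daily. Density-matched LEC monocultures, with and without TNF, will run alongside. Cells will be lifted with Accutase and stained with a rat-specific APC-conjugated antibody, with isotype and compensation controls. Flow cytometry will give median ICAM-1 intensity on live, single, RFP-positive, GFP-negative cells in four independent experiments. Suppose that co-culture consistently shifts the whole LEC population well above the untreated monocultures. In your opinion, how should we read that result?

The first thing to settle is whether the extra fluorescence belongs to the LECs. Macrophages carry their own ICAM-1 and bind antibodies through Fc receptors, but the rat-specific antibody, isotype control and single, RFP-positive, GFP-negative gate address those routes. A few surviving conjugates or macrophages that had eaten red debris would add a tail, whereas you describe the whole population moving. Accutase treatment is shared across conditions, so it is also an unlikely explanation.

Growth rates matter more to the interpretation. RAW264.7 cells double in roughly 12 to 18 hours, against perhaps 30 to 48 for LECs. Over two days, one macrophage per 2.5 LECs could become roughly 6 to 16 per 5 to 8, so the macrophages may equal or outnumber their partners by harvest. Could they exhaust the medium? A million cells might use roughly 5 to 10 micromoles of glucose daily, against 25 in a millilitre of high-glucose DMEM. With daily feeding and ordinary seeding densities, some acidification is plausible, but starvation is a poor explanation for a large, uniform rise on live cells.

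The timing fits real induction. Surface ICAM-1 rises within hours and usually stays high under continued stimulation, so secreted signals have time to act between feeds. Mouse TNF and IL-1 can also act on rat cells.

Trace endotoxin from gelatin or serum could activate the macrophages, and RAW264.7 cells can shed murine retrovirus. The monocultures control for direct effects of the coating and serum, however, and anything acting through the macrophages would still be an effect of co-culture. These possibilities bear on mechanism and generality, which your question leaves open.

I would read the result as showing that co-culture with RAW264.7 cells raises surface ICAM-1 on these rat LECs under your conditions, and I would go ahead unchanged. I am fairly confident that the risk of a measurement artefact is low, although the result would not distinguish contact from secreted signals.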